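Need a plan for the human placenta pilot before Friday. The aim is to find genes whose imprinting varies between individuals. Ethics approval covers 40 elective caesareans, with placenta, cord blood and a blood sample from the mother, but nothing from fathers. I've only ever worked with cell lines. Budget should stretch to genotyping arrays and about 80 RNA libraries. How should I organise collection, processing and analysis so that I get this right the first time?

I'd sequence two separate sites from each of the 40 placentas and genotype every mother and cord blood. Agreement between sites helps distinguish individual differences from patchiness and maternal contamination, your main confounder.

- Rehearse on the first two or three deliveries, checking RNA quality before continuing. Get maternal EDTA blood with the preoperative draw.
- Within 30 minutes, sample villi from four sites midway between cord and margin, avoiding both plates and infarcts. Rinse thoroughly in cold PBS.
- Put pieces under 5 mm into RNAlater overnight at 4°C, then store at −80°C. Freeze and fix neighbouring pieces for methylation and histology. Record sex, gestation and delay.
- Make stranded, rRNA-depleted libraries in randomised batches, aiming for 50 million read pairs each.
- Assign parental origin where the baby is heterozygous and the mother homozygous, then extend by phasing. Fathers aren't needed.
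- Align with STAR and WASP, and fit beta-binomial models. Estimate contamination from maternal alleles the baby lacks, gene by gene where possible.

Expect at most about half the babies to be informative at any SNP, so you'll mainly detect common variation. Use PEG10 and PEG3 as controls, and confirm hits by amplicon sequencing of the spare sites. Before Friday, ask the midwives about delayed clamping, which can leave little cord blood.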